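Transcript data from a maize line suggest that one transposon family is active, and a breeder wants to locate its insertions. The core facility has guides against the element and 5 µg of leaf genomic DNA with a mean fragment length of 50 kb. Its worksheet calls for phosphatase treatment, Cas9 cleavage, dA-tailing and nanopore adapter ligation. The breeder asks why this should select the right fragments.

At 50 kb, these fragments offer very few background ends. Each molecule has two, and a kilobase weighs about 0.66 µg per picomole, so picomoles of ends ≈ 3 × micrograms ÷ kilobases, here 0.3.

Amplified cDNA would offer tens of times more. Its 3′ hydroxyls survive phosphatase and apparently carry enough adapter to crowd the pores, which justifies ddGTP blocking for that material.

Here that burden is absent. Removing old 5′ phosphates suppresses background, and cleavage exposes new ones, so complete ligation favours the transposon. Follow the worksheet unchanged.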